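What could a pectin assay share with a mouse sleep monitor?

An enzyme may seem to prefer heavily methylated pectin when the product tested also happens to be fragmented. Shorter chains tend to be cleaved faster, although size has not been proved responsible, so speed alone cannot establish the preference.

A cage that infers sleep from stillness and steady breathing overstates it particularly under a sedating antihistamine, probably because the mice lie quietly awake. Both readings can be raised by something other than their target, and that something differs between the groups compared.

Exercise.

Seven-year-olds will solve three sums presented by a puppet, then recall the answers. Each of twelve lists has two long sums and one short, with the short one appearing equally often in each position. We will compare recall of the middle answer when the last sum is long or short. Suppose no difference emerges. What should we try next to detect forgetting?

Solution. The conditions draw on a limited stock, so assigning one item restricts the others. Any resulting advantage in the scored items can offset the effect being sought.

Write out the orders. When the last sum is short, the middle one is always long. When the last is long, the middle is long only half the time. Middle-sum length thus accompanies delay as fragmentation accompanies methylation, or stillness a drug. Forgetting will be understated by roughly half of any penalty on long-sum answers.

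That penalty is real: children recall these answers worse with position balanced, although their own sums add no holding time. Use all eight short and long arrangements. Estimate the penalty by comparing long and short middle sums with the other sums matched. Then estimate forgetting by comparing last-sum lengths separately for each middle-sum length.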